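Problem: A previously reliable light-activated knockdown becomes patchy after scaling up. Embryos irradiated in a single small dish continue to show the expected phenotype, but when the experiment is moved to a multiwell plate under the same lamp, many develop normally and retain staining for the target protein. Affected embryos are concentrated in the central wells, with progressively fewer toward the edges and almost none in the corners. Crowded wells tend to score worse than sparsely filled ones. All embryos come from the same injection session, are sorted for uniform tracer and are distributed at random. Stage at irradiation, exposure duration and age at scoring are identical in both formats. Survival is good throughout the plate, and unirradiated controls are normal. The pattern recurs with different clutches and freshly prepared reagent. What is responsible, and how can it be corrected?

The outer wells are almost certainly receiving too little light to activate the reagent fully. The small dish sat within the lamp's bright centre, whereas the plate extends into its dimmer margins, where the well walls also block oblique light. Crowding lowers the dose further because embryos shade one another.

To confirm this, measure irradiance at sample height at the centre, edge and corner positions, using a meter suited to the activation wavelength. For a UV lamp, fluorescence on white paper gives a rough map (wear UV protection). You can also irradiate equal, small groups in central and corner wells, then give half the corner embryos a second exposure under the centre of the lamp. This should restore the phenotype.

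The simplest correction is to irradiate batches in the original dish at the original position, keeping stages matched, and then transfer them to the plate. If irradiation must take place in the plate:

- Use only wells within about 10 to 15% of the central irradiance, or expose one section at a time with the rest masked by foil.
- For routine work, use an LED array larger than the plate. Raising the lamp also evens the field, but requires a longer exposure.
- Keep equal numbers of embryos in a single layer, clear of the walls, and swirl gently midway through.
- Match the original medium depth and remove the lid, since plastic and condensation can reduce transmission.
- Match the dose that worked in the dish, calculated as irradiance multiplied by time, and let the lamp warm up first.

Avoid simply lengthening the exposure under the present uneven beam, because the central embryos could be damaged before the corners are fully activated. Validate the new arrangement by scoring phenotype and protein staining by well position, with the small dish as a positive control and irradiated, uninjected embryos to check for light damage.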